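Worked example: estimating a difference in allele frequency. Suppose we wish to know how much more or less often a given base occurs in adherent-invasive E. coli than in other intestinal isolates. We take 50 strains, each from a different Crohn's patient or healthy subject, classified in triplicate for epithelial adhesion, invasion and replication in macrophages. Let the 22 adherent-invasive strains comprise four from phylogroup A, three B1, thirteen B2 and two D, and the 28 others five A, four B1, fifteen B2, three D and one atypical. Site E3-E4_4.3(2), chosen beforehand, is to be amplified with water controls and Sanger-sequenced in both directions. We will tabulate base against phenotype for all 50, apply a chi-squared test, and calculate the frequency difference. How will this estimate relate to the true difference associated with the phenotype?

The main concern is whether the two groups differ in ancestry as well as phenotype. E. coli is strongly structured by lineage, so a base that merely marks a phylogroup could appear associated with adherence and invasion. That requires the phylogroup to be unevenly represented, which can be checked from the counts.

Among adherent-invasive strains, A, B1, B2 and D make up about 18%, 14%, 59% and 9%. Among the others they make up 18%, 14%, 54% and 11%, with 4% atypical. Even a base present in every B2 strain and absent elsewhere would produce a difference of only about 5.5 percentage points, and that is essentially the worst case. The phylogroup contribution therefore very nearly cancels. Finer clustering within B2 remains possible, but taking each strain from a different person avoids repeated sampling of one host's clone, and nothing given suggests that a single sublineage dominates either group.

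A second question is whether measurement errors fall equally on both groups. Both undergo the same bidirectional sequencing with water controls, so base-calling errors should be rare and unrelated to phenotype. Misclassifying strains near the phenotype thresholds would shrink the difference rather than cancel, but triplicate testing should keep this modest. Because the site was chosen beforehand and all 50 strains are tabulated, there is also no inflation from picking the best of many sites in these data.

The calculated difference should therefore be an approximately unbiased estimate of the true difference associated with the phenotype. Its main limitation is precision: with 22 and 28 strains and intermediate base frequencies, the 95% interval will be roughly 27 percentage points either way, far larger than any phylogroup effect. The pooled estimate can be reported with that interval, using Fisher's exact test if expected counts fall below about five. It measures association and does not by itself show that the base causes the phenotype.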